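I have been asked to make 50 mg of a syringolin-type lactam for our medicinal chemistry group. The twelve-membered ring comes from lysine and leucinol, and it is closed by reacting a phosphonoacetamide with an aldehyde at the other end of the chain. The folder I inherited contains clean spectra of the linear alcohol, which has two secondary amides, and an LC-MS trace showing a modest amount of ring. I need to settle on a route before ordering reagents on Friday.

My first instinct is to fold the chain by putting a removable 2,4-dimethoxybenzyl (Dmb) group on the central amide. But that nitrogen sits on the aldehyde's α-carbon, and Dmb there can stop closure entirely, probably because crowding outweighs better folding. I want it on the lysine ε-nitrogen, so it must go in before the phosphonoacetyl group.

I will therefore restart from Nα-Cbz-lysine, stirring it with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. I will acylate the collected solid with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane, then couple leucinol with PyAOP and DIPEA.

After Dess–Martin oxidation, the washed, crude aldehyde goes over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and stirs overnight. I will look for the monomer mass and a vinyl coupling near 15 Hz. Four hours in 9:1 TFA/thioanisole at 50 °C then removes Dmb and Cbz.

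Direct evidence on placement is thin, so I will close a small portion first.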